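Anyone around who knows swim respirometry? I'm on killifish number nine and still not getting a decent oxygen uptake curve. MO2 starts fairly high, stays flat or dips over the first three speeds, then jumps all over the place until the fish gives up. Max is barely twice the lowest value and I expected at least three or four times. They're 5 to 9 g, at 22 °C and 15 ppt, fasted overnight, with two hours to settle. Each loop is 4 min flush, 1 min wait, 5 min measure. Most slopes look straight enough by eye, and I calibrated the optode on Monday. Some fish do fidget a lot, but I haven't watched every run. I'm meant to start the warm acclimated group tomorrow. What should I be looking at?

My best bet is that the fish haven't settled. Handling stress and fidgeting inflate MO2 at low speeds, then fade as steady swimming takes over, giving you the dip and a compressed ratio. Put one in tonight at about 0.5 body lengths per second, screened from view, with the loops running. If MO2 falls well below your usual starting value and levels off, you have your answer. Use the lowest 10 to 20% of the settled readings as your baseline.

The later scatter is probably unsteady swimming, with fish bursting, turning or resting on the rear grid. Film tomorrow's run and match each slope to behaviour, fitting the curve only to steady swimming. Darken the front of the section, light the back, and use steps of about 0.5 body lengths per second with two loops each. Fish that quit early also understate the maximum, so keep recording straight after fatigue.

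If MO2 jumps even during steady swimming, suspect a weak signal, which can look fine by eye. Check your existing slopes for an r² above about 0.95 and a drop of several percent saturation, staying above 80%. Fish this size suit a tunnel of roughly 1 to 1.5 litres. In a much bigger one, measure for 10 to 15 minutes. Before loading tonight's fish, run the tunnel empty at low and high speed to measure background respiration and check for bubbles or warming.

I'd hold the warm group for a day or two until a couple of fish give clean curves, because both groups need the same protocol. That probably makes these nine a pilot, though you can rerun them after about a week's rest. If they still won't swim steadily, take resting MO2 overnight and maximum MO2 immediately after a chase to exhaustion. You'd lose the speed curve, but could still compare aerobic scope.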